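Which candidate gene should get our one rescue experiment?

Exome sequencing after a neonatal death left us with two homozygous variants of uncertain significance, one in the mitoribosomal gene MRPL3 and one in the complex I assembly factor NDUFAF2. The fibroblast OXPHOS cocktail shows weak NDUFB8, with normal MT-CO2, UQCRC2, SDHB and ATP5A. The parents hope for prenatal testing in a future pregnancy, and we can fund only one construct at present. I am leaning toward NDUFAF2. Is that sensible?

**Best answer**

The usual approach matches the band pattern to the gene, so low NDUFB8 alone favors the assembly factor. Its flaw is that a severe mitoribosomal defect can give exactly this blot. MT-CO2 may stay normal while complex IV is deficient, so it is no argument against MRPL3.

Before ordering anything, measure respiratory chain enzyme activities and blot nuclear-encoded COX4 against several controls. Use a separate membrane, because COX4 runs close to NDUFB8, and normalize to total protein.

If complex IV activity is below the reference range alongside the complex I defect, the deficiency is combined and MRPL3 should go first. Reproducibly low COX4 points the same way. If complex IV activity and several subunits are normal, NDUFAF2 becomes the reasonable first choice, although fibroblasts can understate a defect in heart or muscle.

The evidence is sparse and COX4 may also miss cases, so don't skip the assay. Before the result informs prenatal testing, show that patient/control ratios improve with wild-type cDNA and not with control vector.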